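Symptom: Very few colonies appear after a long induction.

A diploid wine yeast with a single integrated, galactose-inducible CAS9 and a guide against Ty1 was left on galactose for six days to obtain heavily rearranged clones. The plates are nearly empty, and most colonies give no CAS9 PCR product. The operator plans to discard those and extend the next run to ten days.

Shorten the induction to two to four hours, then transfer the cells to glucose. Expect around three alterations per clone, aneuploidy aside, with most cells alive. Days of induction give about the same yield per clone while sparing only around one cell in a thousand.

The likely explanation is that breaks at dispersed repeats provoke loss of heterozygosity and chromosome loss, either of which can eliminate a lone CAS9 copy. A cell picks up a few changes, sheds the nuclease and stabilizes. Cells that go on cutting mostly die, so ten days is unlikely to help.

Salvage the present plates as follows.

1. Retain the PCR-negative colonies. Treating them as cells that never had Cas9 would throw away rearranged clones.
2. Cure the guide plasmid, since any remaining CAS9 can leak on glucose.
3. Sequence several clones, scoring each paired terminal deletion and duplication as one candidate rearrangement.
4. List the selected event that eliminated CAS9 apart from the others.

Support for these figures is narrow, and the timing of the loss is inferred. Sequence some pulsed clones alongside to check your strain.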